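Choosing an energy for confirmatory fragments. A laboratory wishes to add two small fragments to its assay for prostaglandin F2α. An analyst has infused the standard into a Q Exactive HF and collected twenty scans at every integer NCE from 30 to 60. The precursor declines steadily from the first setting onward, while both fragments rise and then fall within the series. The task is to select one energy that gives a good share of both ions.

Data of this kind arise because harder collisions first create a fragment and then break it down further or favor competing products. Its share of the spectrum therefore passes through a maximum, and different fragments usually peak at different energies.

Before fitting, consider whether each setting represents a distinct condition. On the Q Exactive HF, lipid mediator spectra are often almost constant below about NCE 18. A series reaching into that region needs its plateau located and its predictions confined to higher energies. The present series begins at 30, and the precursor responds from the outset. All thirty-one settings can be used, and additional scans at low energy would contribute nothing to the choice.

Begin by extracting each ion within 5 ppm. Express its signal as a proportion of the summed intensity in the same scan.

Next, describe each fragment with a shifted, scaled log-normal function:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

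In this expression, E denotes NCE, s the vertical scale and δ the horizontal displacement, while μ and σ fix position and spread. Estimate the parameters by bounded Levenberg-Marquardt least squares, subject to σ > 0 and E+δ > 0. Because a single run may settle in a local minimum, repeat it over a grid of starting values and choose the lowest Akaike information criterion.

Then graph the residuals against NCE. For densely sampled Orbitrap data, expect them generally to be under 0.1 in relative intensity and often under about 0.03. A consistent departure at either end indicates misfit even when it is small.

Finally, evaluate the product of the two fitted functions between 30 and 60 and adopt the energy at which it is greatest. Using the product penalizes any setting at which either fragment is weak, which suits an assay that must detect both.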